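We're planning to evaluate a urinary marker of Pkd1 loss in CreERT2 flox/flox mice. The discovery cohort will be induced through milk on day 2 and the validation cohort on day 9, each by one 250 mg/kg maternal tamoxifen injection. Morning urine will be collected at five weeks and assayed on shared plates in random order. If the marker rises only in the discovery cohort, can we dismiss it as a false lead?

An assay batch effect would be the usual suspect, but your shared, randomised plates take care of that.

A failed replication counts only if the thing to be detected was reproduced, and repeating a dose at another age doesn't ensure this. Your discovery kidneys may have close to 30% measured deletion, while the validation kidneys may have just 1 to 2%. Those figures are rough and the reason is unresolved, but the gap far exceeds what growth would explain. You could reject a good marker because it had almost nothing to report.

Induce the validation cohort on day 2 as well. If you keep day 9, quantify kidney Pkd1 deletion for both days before judging. Counting copies inside and outside the floxed region can underestimate it where excised circles remain, so back up each cohort with a calibrated assay across the recombined junction. Build that assay for 1% or below, accumulating 100 positive droplets per sample.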